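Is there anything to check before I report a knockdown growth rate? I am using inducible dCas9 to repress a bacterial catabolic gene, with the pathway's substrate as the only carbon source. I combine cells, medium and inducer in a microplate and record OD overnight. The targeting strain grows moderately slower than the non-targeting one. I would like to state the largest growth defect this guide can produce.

The number from that plate may understate what your guide can do. When the target is needed to use the only food available, inducing at inoculation can leave the minimum growth rate nearly twice as high as inducing after growth begins. One possible reason is that cells with weak knockdown escape lag sooner and dominate, with no mutation needed.

Start washed, uninduced cells in the assay medium and read every 15 minutes. When ln(OD) first rises linearly, add your usual dose. Do not wait for a dense culture: log2(plateau OD / induction OD), using blank-corrected values, should exceed three. CRISPRi blocks new expression, and the old enzyme keeps working until it is diluted or degraded.

Record for at least 24 hours overall, then find the lowest post-induction slope of ln(corrected OD) using short sliding windows. Check it against the induced non-targeting strain at comparable density to rule out carbon exhaustion.

This advantage has not been established across many targets, so put both schedules on one plate and report the timing with your result.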